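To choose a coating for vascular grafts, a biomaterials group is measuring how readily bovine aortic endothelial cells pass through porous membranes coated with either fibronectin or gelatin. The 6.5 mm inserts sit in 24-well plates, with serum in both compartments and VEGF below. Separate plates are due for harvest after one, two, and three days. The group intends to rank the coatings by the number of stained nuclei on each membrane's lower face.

The lower face works like a tank with an inlet and a drain. Cells arrive through the pores and leave by losing their grip, so, apart from births and deaths:

cells retained = cells arrived − cells shed.

Writing U for retained cells and D for shed cells, and rearranging, gives arrivals = U + D. A ranking based on U alone thus rewards a coating for holding cells as well as for letting them through. Days in serum give cells ample opportunity to drop off, and the less adhesive coating could pass more cells while displaying the same number or fewer.

Shed cells end up in the well beneath, so save it at every harvest and use the same serum conditions for both coatings. Remove the insert gently and count its lower face. Spin down the lower medium and count the living cells, F. Fix the well bottom in 70% ethanol, give it two gentle PBS rinses, and count roughly eight random fields at 100×, or scan all of it if coverage is thin or patchy.

Let m and b be the mean counts per field on the membrane and well bottom, and let a be the field area in cm². Then:

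U = 0.33m/a

D = 1.9b/a + F

The area factors matter because the well bottom is nearly six times larger than the membrane. Tabulate U and D separately, and compare passage using their sum. The share overlooked by staining is D/(U + D). A lower U with an equal sum suggests poorer anchoring with the same passage.

Evidence for this loss comes from a few carcinoma lines, so these counts must establish whether it matters for endothelium. Coatings may also affect growth and survival. Assess viability, repeat with a nonlethal mitomycin C dose that halts division, and measure motility separately before saying that either coating makes cells faster.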